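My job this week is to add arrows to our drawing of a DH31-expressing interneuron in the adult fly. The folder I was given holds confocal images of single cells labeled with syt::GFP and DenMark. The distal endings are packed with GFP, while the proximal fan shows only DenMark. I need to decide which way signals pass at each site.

Most people would draw only inward arrows at the fan, trusting its darkness because the endings label so well. But syt::GFP may chiefly be showing me dense-core peptide vesicles, so those endings cannot vouch for its detection of clear-vesicle synapses. I will compare nsyb::GFP with DH31 staining. If the fan has nsyb::GFP without peptide, I will pencil in an outward arrow too, then seek output synapses by immunogold electron microscopy, since this reporter behavior is inferred from only one cell class. Meanwhile, the fan's output gets a question mark.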